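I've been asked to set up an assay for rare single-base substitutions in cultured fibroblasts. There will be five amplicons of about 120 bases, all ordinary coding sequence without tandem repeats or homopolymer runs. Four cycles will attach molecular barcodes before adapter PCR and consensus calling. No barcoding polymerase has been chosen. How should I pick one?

My instinct is to go by catalogue fidelity, but errors in the first cycles can survive consensus, so the rating had better describe the error I care about. For STRs it doesn't. SuperFi II can give twice the stutter of Phusion Hot Start II, though both are proofreading enzymes with binding domains.

Stutter needs repeated units on which a slipped strand can pair again out of register, and my amplicons have none. My false positives will be substitutions, which are exactly what fidelity predicts, so the STR ranking has no bearing here. I'll choose a hot-start enzyme with high fidelity, such as SuperFi II, and proceed with the normal wild-type and no-template controls.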